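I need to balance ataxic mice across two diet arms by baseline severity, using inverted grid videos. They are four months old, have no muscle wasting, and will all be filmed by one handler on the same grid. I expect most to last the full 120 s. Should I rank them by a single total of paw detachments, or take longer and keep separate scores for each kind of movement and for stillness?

Differences in handling would be the usual concern, but one person and one grid should keep those small.

A single total, though, pools accidents with movements that may take skill. Giving up a secure position is probably something that only a competent performer can afford, so such a total can penalise competence. Your most mobile mice could be labelled severe, and those clinging motionless labelled mild.

Keep the separate scores. Releasing the hindlimbs while the forepaws hold can indicate better function, whereas ataxic mice tend to stay attached and stop briefly. With the scorer blinded, count those releases as provisionally favourable, and tally obvious missed grasps elsewhere. Count and time pauses as unfavourable, trying a minimum of about 1 s, because they average under 3 s. Releases may be too rare in your animals to rank them, so check both measures against beam walking before allocating the diets.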